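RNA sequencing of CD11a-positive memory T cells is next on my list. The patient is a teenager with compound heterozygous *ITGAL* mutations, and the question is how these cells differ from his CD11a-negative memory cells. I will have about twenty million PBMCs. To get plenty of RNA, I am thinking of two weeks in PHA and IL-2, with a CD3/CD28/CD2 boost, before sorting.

That culture would leave me without a positive population to sort, as such lines have no detectable LFA-1 even when the blood contains revertants. His deficient cells will expand. Revertant memory cells seem to stall with PHA or CD3/CD28, though the evidence is thin, so I would want to see them dilute a division dye before attempting expansion.

Gene correction could supply LFA-1-positive cells in bulk, but I can't assume they would share the revertants' expression profile. I'll sort both memory populations from uncultured PBMCs, confirm reversion by sequencing *ITGAL*, and prepare low-input libraries.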